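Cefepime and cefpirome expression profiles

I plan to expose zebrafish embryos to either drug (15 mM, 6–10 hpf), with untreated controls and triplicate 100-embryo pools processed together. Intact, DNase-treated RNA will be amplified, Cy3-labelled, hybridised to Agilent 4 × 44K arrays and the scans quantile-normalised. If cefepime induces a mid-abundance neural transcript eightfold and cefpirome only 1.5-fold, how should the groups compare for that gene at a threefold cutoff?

On a log2 scale, I have true changes of 3.0 for cefepime and about 0.6 for cefpirome, against a cutoff of about 1.6. Either result would need a twofold error in the wrong direction to cross the line.

Could amplification or labelling supply that error? At roughly a few tenths of a microgram of RNA per embryo, each pool should give tens of micrograms, while labelling needs only about 0.1 microgram. I am therefore far from the scarce input that makes amplification erratic. Transcripts do amplify and label with different efficiencies, but I am comparing the same sequence on the same probe with the same dye, so those biases largely cancel. The remaining technical scatter should be roughly 10–30%, well short of twofold.

Next I wonder whether the signal could be compressed. These arrays span roughly four orders of magnitude, so a mid-abundance transcript giving perhaps 1,000 counts would rise to 8,000, comfortably below saturation. To drag eightfold down to threefold, uncorrected background or cross-hybridisation would have to be 2.5 times the gene's control signal. That is plausible for a barely expressed gene but unlikely for this one. Quantile normalisation should also preserve the change, since the gene moves through a well-populated part of the intensity distribution.

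I also pause over 15 mM, because acidic salts of these drugs could exhaust a weakly buffered embryo medium. I would match the pH when making the solutions, but that bears on embryo health and the cause of induction, and would not stop the array from measuring the stated changes in intact RNA.

I expect cefepime to read near eightfold over controls, perhaps slightly less, and pass the cutoff, while cefpirome reads near 1.5-fold and does not. Compared directly, the cefepime group should be about fivefold higher than the cefpirome group, which also clears threefold.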